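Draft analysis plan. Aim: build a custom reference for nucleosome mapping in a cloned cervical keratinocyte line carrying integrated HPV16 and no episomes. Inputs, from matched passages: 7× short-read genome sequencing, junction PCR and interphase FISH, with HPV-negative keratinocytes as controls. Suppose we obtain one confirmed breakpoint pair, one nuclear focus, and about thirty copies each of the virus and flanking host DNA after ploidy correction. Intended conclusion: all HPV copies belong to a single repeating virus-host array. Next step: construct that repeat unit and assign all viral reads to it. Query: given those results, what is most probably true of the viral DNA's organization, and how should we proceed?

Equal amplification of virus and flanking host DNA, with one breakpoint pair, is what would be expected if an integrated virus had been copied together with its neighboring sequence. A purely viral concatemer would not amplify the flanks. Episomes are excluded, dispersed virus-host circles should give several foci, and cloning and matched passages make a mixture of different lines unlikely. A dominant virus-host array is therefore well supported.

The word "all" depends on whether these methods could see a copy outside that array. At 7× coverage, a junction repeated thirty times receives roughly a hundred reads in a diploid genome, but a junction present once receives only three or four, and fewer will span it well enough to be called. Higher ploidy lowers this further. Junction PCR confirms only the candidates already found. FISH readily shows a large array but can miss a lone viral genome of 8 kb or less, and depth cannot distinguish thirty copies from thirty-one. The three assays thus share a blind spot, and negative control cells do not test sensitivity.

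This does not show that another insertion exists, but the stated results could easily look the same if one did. Need it be a lone copy? A virus-only, head-to-tail array has just two host junctions whatever its length, so shallow sequencing could miss it equally easily. FISH could merge it with a nearby array, and two rough estimates of thirty leave room for several copies. Deeper junction sequencing might locate it but would not size it.

Most probably the alternating array holds many or most copies, but a virus-only array could coexist, so the copies should be partitioned before reads are assigned.

Digest matched-passage DNA with an enzyme that cuts HPV16 once, and probe a Southern blot for virus. With episomes excluded, a 7.9 kb band indicates head-to-tail copies, while the predicted junction bands' share of the signal approximates the alternating fraction. Confirm by fiber-FISH with differently colored viral and flanking probes, classifying about a hundred virus-positive fibers, including those without flanking signal.

If virus-only arrays appear, include both arrangements in the reference and treat internal viral nucleosome profiles as averages over both.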